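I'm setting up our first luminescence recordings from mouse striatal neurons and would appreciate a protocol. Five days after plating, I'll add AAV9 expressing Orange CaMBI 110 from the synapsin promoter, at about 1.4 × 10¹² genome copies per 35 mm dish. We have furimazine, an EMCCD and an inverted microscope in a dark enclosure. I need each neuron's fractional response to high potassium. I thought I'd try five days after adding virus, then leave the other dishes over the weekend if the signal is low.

Aim for day 4 after transduction, and drop the automatic weekend wait. When overexpressed, this sensor collects into puncta. Affected neurons remain fluorescent, but they produce little bioluminescence and do not respond to stimulation. At your dose, much of the culture could be affected by day 5.

1. Transduce batches on successive days, so that each backup session falls on a batch's fourth day.
2. From day 3, examine fluorescence daily at high magnification and log the fraction of neurons with puncta. Evidence for the timing is sparse and qualitative, and lower doses may push it later, so let this log settle the date.
3. Go ahead as soon as fluorescence is diffuse and a sister dish gives measurable bioluminescence that climbs with potassium.
4. If light is scarce, look at the fluorescence before deciding anything. Faint, evenly filled cells may deserve one more day. Speckled cells mean you need a fresh culture, imaged sooner or tried with less virus.
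5. Get your signal from the optics. Use a high-aperture 40× objective without an emission filter, 2×2 binning, 2-second exposures and 100 µM furimazine. Save a fluorescence image, record a baseline, and bring potassium to about 30 mM final.
6. Use that image to exclude punctate neurons before seeing any responses, even on day 4. Keeping them would pull your average down. State the excluded fraction.
7. Correct for substrate consumption. For a short recording, fit the unstimulated frames to B(t) = (B₀ − P)exp(−kt) + P, where B₀ is the starting level, k the decay rate and P the plateau. Each neuron's response is L(t)/B(t) − 1, with L its background-subtracted luminescence.
8. Confirm that diffuse neurons brighten while a calcium-insensitive luciferase control hardly changes. Modest responses are normal, since the sensor's entire range may be only about threefold.

If your schedule cannot accommodate this window, consider BRIC, which uses diphenylterazine and appears much less prone to puncta.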